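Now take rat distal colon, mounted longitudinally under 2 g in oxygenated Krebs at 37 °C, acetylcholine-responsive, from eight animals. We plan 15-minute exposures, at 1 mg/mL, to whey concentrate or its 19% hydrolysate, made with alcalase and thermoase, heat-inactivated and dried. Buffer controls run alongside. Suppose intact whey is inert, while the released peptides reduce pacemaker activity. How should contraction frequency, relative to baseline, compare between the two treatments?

Your premise links the peptides to the pacemaker, so the main question is whether something else in the hydrolysate could mask that effect. Residual alcalase or thermoase could act on protease-activated receptors or damage the tissue, but the enzymes are a small fraction of the powder and have been heat-inactivated. Substantial activity would have to survive to matter, which is unlikely. Salts from pH adjustment should add at most a few millimolar at 1 mg/mL, too little to disturb buffered Krebs appreciably.

You might also wonder whether the peptides reach their target before being degraded. Some will be lost, but small peptides can diffuse into the outer muscle layers within minutes, and the bath provides a large reservoir. Fifteen minutes should cover enough spontaneous contractions to show slowing. Colonic contractions do not follow every slow wave, so the size of the fall need not match the pacemaker change exactly.

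You should therefore see lower contraction frequency, relative to baseline, with the hydrolysate than with the concentrate. The concentrate should stay near 100% of baseline, tracking any drift in the buffer controls, while the hydrolysate should fall below both. The information given predicts that direction, but not the size of the drop.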